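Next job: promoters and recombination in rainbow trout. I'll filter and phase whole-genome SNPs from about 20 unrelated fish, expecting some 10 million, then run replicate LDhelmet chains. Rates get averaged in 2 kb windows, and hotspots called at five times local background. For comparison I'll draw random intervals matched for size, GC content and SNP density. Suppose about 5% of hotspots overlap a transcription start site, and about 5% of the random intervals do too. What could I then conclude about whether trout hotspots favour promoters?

Let's follow a chromosome through meiosis. It is cut, repaired and sometimes passed on with a crossover. Over many generations, those events erode associations between neighbouring SNPs. Nothing during capture or DNA extraction rewrites that record, so we are measuring historical recombination in both sexes.

Could a hotspot be wider than our 2 kb window? Exchanges usually cluster within roughly one or two kilobases, and 10 million SNPs give us roughly one marker every 200 bases. Some hotspots will straddle windows, but we can merge adjacent calls, and our size-matched controls have the same geometric chance of touching a start site. Splitting would have to dilute promoter hotspots severely and selectively to hide a strong preference, which is unlikely.

Could promoter hotspots be harder to detect? Matching SNP density and GC content addresses the main reasons, although matching GC also means we are asking about preference beyond base composition.

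We can conclude that the detected hotspots show no preference for promoters over comparable sequence, with enrichment near one and about 95% missing start sites. With thousands of hotspots, that excludes strong promoter targeting, though not a slight preference. It fits PRDM9-directed positioning without proving that mechanism.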